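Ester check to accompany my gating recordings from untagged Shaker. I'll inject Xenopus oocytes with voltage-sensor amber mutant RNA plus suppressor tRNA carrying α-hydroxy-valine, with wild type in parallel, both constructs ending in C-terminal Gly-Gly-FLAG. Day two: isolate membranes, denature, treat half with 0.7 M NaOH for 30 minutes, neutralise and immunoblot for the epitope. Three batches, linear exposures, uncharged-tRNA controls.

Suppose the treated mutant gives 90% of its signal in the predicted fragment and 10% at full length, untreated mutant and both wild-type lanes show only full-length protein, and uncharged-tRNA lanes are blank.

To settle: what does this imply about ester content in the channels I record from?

Let's imagine that we called these channels mostly ester and were wrong, then work backwards. The cleavage itself is hard to fault. Wild type survives the base, the mutant breaks at the predicted position, and the untreated lane shows that the chain was intact beforehand. The blank uncharged-tRNA lanes argue against appreciable readthrough or recharging. The remaining 10% could be unhydrolysed ester, or amide from a little amino acid contaminating the charged tRNA, which that control would miss.

What the controls cannot see is our step from total tagged protein to untagged channels at the surface. If ester subunits trafficked poorly, an amide minority could be enriched in the recordings. Even if the whole residual band were amide, though, it would need a ninefold advantage to supply half the surface subunits. Nothing here suggests such a defect, and mixing of subunits in tetramers would blunt the selection. The tag may mask Shaker's C-terminal PDZ-binding motif and affect localisation, but it is translated long after the amber codon, so it should not change what is inserted there.

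We also cannot see chains that terminate at the amber codon, because they have no FLAG. They may be plentiful, but they lack the pore and have a sensor cut short at that site, so they are unlikely to contribute appreciable gating charge. Only a site late enough to leave S4 essentially complete would make that a serious possibility, and recording from the uncharged-tRNA oocytes would reveal it.

So we can conclude that roughly 90% or more of the full-length mutant subunits carry the ester at the intended position, and reasonably apply that to channels recorded under the same suppression conditions. The 10% is an approximate ceiling on amide in the blotted pool. This is a per-subunit figure: at 90% with random assembly, about two thirds of channels have four esters and about 95% have at least three.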